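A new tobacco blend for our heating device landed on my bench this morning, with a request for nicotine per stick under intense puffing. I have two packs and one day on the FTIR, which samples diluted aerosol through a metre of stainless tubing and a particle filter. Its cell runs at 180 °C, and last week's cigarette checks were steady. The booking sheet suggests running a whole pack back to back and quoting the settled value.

I should split the day into short runs and use the earliest sticks after each cleaning and filter change. A settled value could be too low, because accumulating condensate can hold nicotine back and release it late. Neither the hot cell nor the cigarette checks exclude that.

I don't know how soon it starts here, and the supporting evidence is limited, so I'll begin with a ten-stick pilot. For each stick, I'll note how far nicotine peaks behind acetaldehyde. I'll get yield by integrating background-corrected mass concentration, tail included, and multiplying by total diluted flow at the same temperature and pressure.

My run length ends just before that gap widens or yield slips. I'll pencil in three sticks, and lift the restriction if timing and recovery stay stable. I'll also watch sample flow for filter loading.

The report will give the cutoff and the mean and spread of the run averages. I need to leave time for air-only puffs and for confirming that cleaning brings the signal back, and save sticks for a pad comparison.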